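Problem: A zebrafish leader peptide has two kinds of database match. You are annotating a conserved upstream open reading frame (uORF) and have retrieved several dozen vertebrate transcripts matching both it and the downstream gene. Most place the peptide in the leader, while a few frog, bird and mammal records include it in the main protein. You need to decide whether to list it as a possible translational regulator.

Do not reject it yet. Splice variants can leave genuine regulatory uORFs fused in about a quarter of homologous transcripts, even across distant lineages. Using at least ten transcripts, count matches inside the largest ORF, in any frame, as fused, and calculate fused / (fused + separate). Score known vertebrate regulatory uORFs identically and choose a cutoff that keeps them. Both the quarter and the usual cutoff of 0.3 come from plants and may not transfer. Treat a candidate just below your cutoff as unresolved and worth a reporter test.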